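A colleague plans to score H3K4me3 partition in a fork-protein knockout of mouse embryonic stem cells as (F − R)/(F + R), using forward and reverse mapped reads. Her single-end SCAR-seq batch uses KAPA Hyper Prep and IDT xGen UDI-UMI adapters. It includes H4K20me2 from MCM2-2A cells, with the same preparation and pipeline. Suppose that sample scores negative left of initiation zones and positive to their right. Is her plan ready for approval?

Read the MCM2-2A profile first, because its true direction is known. Parental histones carrying H4K20me2 strongly favour the leading strand in those cells, and a correctly oriented score shows this as negative on the left of an initiation zone and positive on the right. Hers matches.

The check matters because single-end KAPA Hyper Prep SCAR-seq with xGen UDI-UMI adapters appears to return the strand complementary to the nascent one. Scores would then keep their size while leading and lagging traded places, and replicate agreement would give no warning. Had her control been mirrored, the first thing to try would have been multiplying the batch's scores by −1 once, then confirming the control's direction.

Here, though, the control has passed through her actual adapters and code and already gives the known answer. That outweighs any expectation based on the adapter name. Negating her scores would put MCM2-2A parental histones on the lagging strand and reverse her knockout conclusion too.

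The plan is approved with the formula as written.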